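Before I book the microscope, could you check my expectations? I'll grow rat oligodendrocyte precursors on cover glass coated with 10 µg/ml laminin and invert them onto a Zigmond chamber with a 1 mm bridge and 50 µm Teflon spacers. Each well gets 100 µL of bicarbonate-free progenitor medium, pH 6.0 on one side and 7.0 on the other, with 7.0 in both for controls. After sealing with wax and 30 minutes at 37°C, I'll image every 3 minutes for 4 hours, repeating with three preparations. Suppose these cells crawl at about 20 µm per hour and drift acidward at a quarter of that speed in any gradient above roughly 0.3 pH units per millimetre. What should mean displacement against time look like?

The starting gradient is about 1 pH unit per millimetre, roughly three times the threshold. Acidity crosses the bridge mainly on phosphate and other buffers, with diffusion coefficients of roughly 0.0007 mm² per second, so the gradient forms well within the 30-minute wait.

The same diffusion could eventually exhaust it. For a bridge roughly 20 mm long, the 50 µm gap has a cross-section of 1 mm² and exchanges the equivalent of about 2.5 µL per hour. With 100 µL wells, their difference decays by roughly 5% per hour, leaving about 80% at the end. A loss of about 70% would be needed to reach the threshold. Bulk flow could mix them faster, but equal filling and the wax seal suppress it.

Acid could also be gained or lost along the way. Without bicarbonate there is little carbon dioxide to escape, and metabolic acid from cells sparse enough to track diffuses into the much larger wells within minutes. Neither should erase the gradient.

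Finally, cells could leave the bridge and drop out of the average. Each travels only about 80 µm in total, so following cells that start at least 100 µm from either edge avoids this.

Mean displacement along the gradient should therefore rise approximately linearly towards the acid side at 5 µm per hour, reaching about 10 µm at two hours and 20 µm at four, with no plateau. Controls should stay near zero in signed displacement, although individual cells will wander.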